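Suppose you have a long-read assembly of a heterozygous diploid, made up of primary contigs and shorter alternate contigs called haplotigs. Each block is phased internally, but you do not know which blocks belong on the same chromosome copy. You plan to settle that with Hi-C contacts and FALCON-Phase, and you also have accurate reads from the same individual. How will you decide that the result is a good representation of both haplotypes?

Begin by counting what survives. Phasing sounds like sorting pieces into two piles, which should leave the total unchanged. But before sorting, FALCON-Phase places and minces the contigs, and by default it drops ends that extend beyond their alignments. Tens of megabases can go from a gigabase of diploid assembly, taking heterozygous k-mers with them. We know this for one cassava assembly made from noisy long reads, and whether it carries over to other genomes or HiFi data is an open question.

So run the defaults and ask for unzip-style output, because pseudohaplotypes count shared sequence twice and would spoil your accounting. Add the primary and haplotig lengths, and compare the sum with the input, keeping unplaced haplotigs in their own column. Then run Merqury on both assemblies. You want steady completeness and no growth in the heterozygous peak of missing k-mers.

If you have lost little, or only redundant copies, accept the default. If unique k-mers disappeared with the ends, edit coords2hp.py so that placement spans each whole haplotig, and accept the rerun when you see them come back.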